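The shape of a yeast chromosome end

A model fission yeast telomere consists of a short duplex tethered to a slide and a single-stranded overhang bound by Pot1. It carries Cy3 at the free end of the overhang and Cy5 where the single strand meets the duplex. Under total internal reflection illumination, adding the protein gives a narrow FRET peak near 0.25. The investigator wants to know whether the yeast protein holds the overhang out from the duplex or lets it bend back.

Answering this requires moving the acceptor. Efficiency follows E = 1/[1 + (r/R0)^6], where r is the dye separation and R0 is the Förster radius. With R0 near 5.4 nm, only 2 nm separates efficiencies of 0.4 and 0.9. A tip that visits the side of the duplex can therefore give little signal at the junction. Shifting the acceptor four or five base pairs carries it about 1.5 nm along the helix and nearly to the opposite face, which may reveal much larger excursions.

1. Keep Cy3 at the tip, and make constructs with Cy5 at the junction and about four and eight base pairs inside. Image all three under identical conditions, since the deepest site need not be the best.

2. Record bare DNA and the protein-bound baseline for each construct, because each has its own expected values.

3. Use frames of 100 ms or shorter and examine hundreds of traces individually. Subsecond spikes in a minority of molecules disappear in a pooled histogram.

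4. Report the fraction of traces that are dynamic, and compare their FRET distributions across positions. Take kinetics from the construct with the widest reproducible range. The site giving the highest FRET roughly marks the closest approach.

5. Confirm that the bound complex is what moves. Excursions should persist after free Pot1 is washed out and be independent of its concentration, and binding should withstand competitor DNA. FRET above that of folded bare DNA argues against simple refolding. Labeled protein offers another check.

The evidence for this approach comes from one protein–DNA system in vitro, so the yeast complex must be tested directly and may well prove extended. Distances are approximate because dye orientation and environment vary by site. Until the comparison is made, report that no close approach between tip and junction was detected at the frame rate used, and that looping elsewhere remains possible.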